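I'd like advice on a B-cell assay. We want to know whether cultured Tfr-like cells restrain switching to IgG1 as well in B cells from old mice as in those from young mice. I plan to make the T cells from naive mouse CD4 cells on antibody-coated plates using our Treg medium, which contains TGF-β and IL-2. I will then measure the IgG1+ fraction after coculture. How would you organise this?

Treg medium gives good FoxP3, but its IL-2 suppresses CXCR5, so your age comparison would be testing ordinary induced Tregs. Swapping in IL-6 and IL-21 would sacrifice almost all the FoxP3 instead. Activate the cells with only 5 ng/mL TGF-β, anti-IFN-γ and anti-IL-4, all present from seeding. On day 3.5, confirm that approximately 40% carry both markers. These cultures do suppress IgG1 switching, though they are mixtures, so attribute any effect to the whole preparation. Then split one verified batch between your young and old B cells.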